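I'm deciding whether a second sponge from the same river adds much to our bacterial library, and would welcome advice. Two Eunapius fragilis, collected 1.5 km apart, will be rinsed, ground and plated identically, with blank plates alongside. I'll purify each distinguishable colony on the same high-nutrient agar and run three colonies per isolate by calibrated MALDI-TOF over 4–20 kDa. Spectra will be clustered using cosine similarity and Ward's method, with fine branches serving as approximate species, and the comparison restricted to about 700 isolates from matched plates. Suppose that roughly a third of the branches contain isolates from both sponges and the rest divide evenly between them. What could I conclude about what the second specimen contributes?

MALDI-TOF in this range mostly records abundant proteins, especially ribosomal ones, whose masses are stable within a strain and similar among close relatives. Growth conditions and sample preparation mainly alter peak heights, which can affect cosine scores. Could that create your sponge-specific branches? Noise may split the occasional species, but a common medium, calibration and three colonies per isolate keep it small relative to most species differences. Both sponges also receive the same handling, so there is little reason for spectra to separate by source. Artefacts are unlikely to account for two thirds of the branches.

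You could therefore conclude that the second sponge adds substantially to your library. For every 90 branches, about 30 would be shared, 30 recovered only from the first sponge and 30 only from the second. Adding it takes you from 60 to 90 approximate species, a gain of roughly 50%, and half of the groups it yields are new to your collection. For cultivable diversity at this sampling effort, it is well worth including.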